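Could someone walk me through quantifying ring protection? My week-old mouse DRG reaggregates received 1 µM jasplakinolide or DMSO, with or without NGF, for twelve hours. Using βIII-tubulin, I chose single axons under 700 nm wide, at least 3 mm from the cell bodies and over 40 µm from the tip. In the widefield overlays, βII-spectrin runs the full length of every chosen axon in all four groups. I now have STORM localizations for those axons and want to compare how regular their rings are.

The standard analysis scores periodicity alone, and its weakness is that it assumes spectrin is still present all along the axon. That assumption fails with 10 µM jasplakinolide, which keeps most regions ordered but leaves some tubulin-positive stretches bare. Skipping those stretches exaggerates protection, while averaging them in makes missing protein look like disordered protein. Coverage must then be quantified separately.

Your overlays settle this. You chose axons by tubulin, so you did not favor well-stained ones, and spectrin is continuous in every group. The lower dose would not have been enough reassurance, because it is not established that 1 µM avoids gaps. With no empty stretches in your sample, however, the standard analysis is appropriate.

1. Keep all the axons you selected. Their distal position is suitable, since limited evidence suggests that proximal regions look less periodic even in health. Your DMSO group with NGF should show a clear repeat.

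2. Trace each axon, project its localizations onto that path, and count them in 10 nm bins.

3. Cut the profile into adjacent 1,900 nm segments and autocorrelate each segment.

4. Average the curves to obtain one curve per axon.

5. Calculate the amplitude as the peak near 190 nm minus the trough near 95 nm.

6. Compare the two DMSO groups to establish the effect of withdrawal. Then compare drug with DMSO in deprived cultures to test protection, and in NGF-fed cultures to see what the drug does alone.

7. State in your methods that staining was continuous and that no segments were excluded for being empty.

You can read a lower amplitude as spectrin becoming disordered in place. If deprived axons score higher with the drug than with DMSO, you can report that it preserves ring order at twelve hours.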